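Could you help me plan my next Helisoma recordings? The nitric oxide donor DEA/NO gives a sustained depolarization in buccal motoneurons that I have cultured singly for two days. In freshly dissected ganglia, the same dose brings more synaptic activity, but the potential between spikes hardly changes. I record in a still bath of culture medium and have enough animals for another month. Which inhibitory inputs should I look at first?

Test the ganglion's own nitric oxide supply first. Neighboring cells may already saturate the response, and culturing removes that supply along with the synapses.

Incubate ganglia for one to two hours with 1 mM L-NAME and 100 µM 7-nitroindazole to inhibit synthesis, and others with vehicle for equally long. Apply your usual dose, subtract baseline from the potential between spikes at 30 seconds and 3 minutes, and compare groups. Recovery toward your culture response supports saturation. The evidence for this is limited to one cell type, so if nothing recovers, verify enzyme inhibition and drug access, then pursue those inputs.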